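Dear student,

Marble burying is meant to reveal whether a drug calms a mouse. An ordinary mouse buries around ten of twenty marbles, and a treated one buries fewer. A nursing mother with her pups, however, buries hardly any. Plan around the ordinary figure and even an effective drug will seem useless, because the count has nowhere to fall.

Any expectation learned from one kind of animal has that kind's traits built into it, and leads us to overrate how alike the next kind will be. That brings me to your question.

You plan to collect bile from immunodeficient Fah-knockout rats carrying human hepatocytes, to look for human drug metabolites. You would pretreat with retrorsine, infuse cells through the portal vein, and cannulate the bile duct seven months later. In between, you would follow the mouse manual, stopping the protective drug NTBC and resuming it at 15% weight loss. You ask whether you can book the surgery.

The manual's 15% is like those ten marbles, a fact about one population that passes for a fact about the method. It suits an animal that can live four to eight weeks without NTBC. Your rats have about ten days, and few if any would reach cannulation. The behavioural worker can restore a usable baseline by removing the pups, but your nearest equivalent, tightening the trigger to 10%, still loses most recipients.

In rats, weight loss and liver injury do not reliably move together, so let the calendar decide. A week before transplantation, start giving 0.2 mg/L NTBC for seven days, then 5 mg/L for four, and keep repeating. The evidence comes from small groups, so try this in a few untransplanted animals before booking. Go on weighing, and intervene early when necessary. However lively a rat looks on day seven, change its water, for even at this dose, nine-day stretches kill about half.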